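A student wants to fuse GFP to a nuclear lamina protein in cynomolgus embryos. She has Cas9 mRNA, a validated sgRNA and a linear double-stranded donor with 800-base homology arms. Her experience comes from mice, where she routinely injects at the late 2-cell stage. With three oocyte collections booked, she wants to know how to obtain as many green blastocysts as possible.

**1. When should she inject?**

She should inject zygotes, delivering 1–3 pl once two pronuclei appear. Checks should begin about six hours after sperm injection. Waiting for the late 2-cell stage roughly doubles knock-in in mice, but in cynomolgus embryos she should expect it to cost her much of her yield.

**2. Wouldn't four cells, being nearer monkey genome activation, give more chances?**

Expect that stage to be worse still. With n independent cells, the positive fraction is 1 − (1 − p)^n, and per-cell success p can fall enough to outweigh the extra cells. The stage ranking rests on narrow evidence, but she should switch only if later injection beats zygotes injected alongside it.

**3. How can she gain more?**

She can transiently knock down POLQ, which drives an end-joining pathway that competes with homology-directed repair. The mix contains Cas9 mRNA, donor and CasRx mRNA at 100 ng/µl each, plus sgRNA and three or four POLQ guides at 50 ng/µl each. She should split every collection between POLQ and control guides, confirm knockdown by quantitative RT-PCR, count positive blastocysts per injected embryo and sequence both junctions.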